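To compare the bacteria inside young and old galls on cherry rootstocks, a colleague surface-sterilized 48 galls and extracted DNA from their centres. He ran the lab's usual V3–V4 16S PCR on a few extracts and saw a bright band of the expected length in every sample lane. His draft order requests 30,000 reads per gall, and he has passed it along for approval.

Most people would begin as he did, with familiar primers and a gel. Yet these extracts are mostly cherry DNA, and chloroplast products run alongside bacterial ones. Organelles could take 80–99% of his reads, leaving as few as 300 bacterial reads per gall. The order should wait for the following work.

1. Sequence a pilot with the chloroplast-discriminating V5–V7 primers 799F/1193R, cutting the bacterial band away from the longer mitochondrial product. Classify the reads and calculate f, bacterial reads divided by total reads. This check matters most, because labs have mixed results: host reads may nearly vanish or remain above 90%. If they are low, go to step 6.
2. Otherwise, obtain the rootstock's small-subunit rRNA sequences for whichever organelles appear. Align them with the primers and diverse bacteria.
3. Design blocking oligos that match those organelles exactly and bacteria poorly. Each needs a 3′ C3 spacer to prevent extension and a melting temperature above the primers'. Blocking both organelles can increase the bacterial share about twentyfold in galls, though most reads will probably still be host.
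4. Add the blockers to the first PCR, using 0.2 µM of each primer and about 25 ng of DNA in a 25 µL high-fidelity reaction. Begin with a five- to tenfold excess over primer and tune it together with annealing temperature. Bead-clean, size-select and index.
5. Sequence about three extracts with and without blockers, alongside a blank, and recalculate f. Compare the pairs at equal depth with weighted UniFrac and PERMANOVA, and look for lost taxa. So small a check cannot exclude modest bias.
6. Find the bacterial depth D where rarefaction curves flatten, and order at least D/f filtered reads using the lowest f. If D were 10,000 and f were 0.1, he would need 100,000 per gall.

Young and old galls must share one protocol, because primer choice strongly changes the apparent community.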